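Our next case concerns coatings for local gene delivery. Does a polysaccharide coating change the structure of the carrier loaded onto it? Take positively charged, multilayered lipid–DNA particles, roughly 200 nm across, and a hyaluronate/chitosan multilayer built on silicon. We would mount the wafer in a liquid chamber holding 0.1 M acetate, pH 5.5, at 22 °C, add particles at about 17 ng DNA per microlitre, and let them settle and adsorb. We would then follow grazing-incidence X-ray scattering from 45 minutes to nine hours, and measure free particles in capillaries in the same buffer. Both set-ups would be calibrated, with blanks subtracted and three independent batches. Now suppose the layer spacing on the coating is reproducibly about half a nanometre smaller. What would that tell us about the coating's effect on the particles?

We first ask what sets the spacing. Each repeat contains a lipid bilayer and a layer of hydrated DNA, typically totalling roughly 6 to 7 nm. Half a nanometre is thus a contraction of around 7 to 8 per cent, well within the resolution of calibrated scattering, and it recurs across independent batches.

We might wonder whether simply resting on a solid support squeezes the layers by that much. Drying could certainly do so, but our particles remain submerged in the same buffer as the free ones. Their weight is negligible at this size. Adhesion is stronger, so we should estimate it. A generous adhesion energy of roughly 1 mJ per square metre, acting across a particle of 100 nm radius, gives a stress of about 10 kPa. Forcing half a nanometre of water from between tightly bound lipid and DNA layers would take something nearer a megapascal. These are rough figures, but the gap is around a hundredfold. Adhesion may flatten a particle or align its layers while leaving the repeat almost unchanged. Moreover, our particles touch a soft, hydrated polymer film, with the rigid silicon buried beneath it.

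The film does have chemical means of changing the spacing. Its chains are charged and somewhat mobile. Hyaluronate can bind cationic lipid and compete with DNA, while chitosan can bind the DNA itself. Such interactions can alter the composition, charge balance and water content of the stack. Peak position alone will not tell us which is responsible, or whether gene delivery is affected.

We can conclude that interaction with the coating changes the particles' internal packing: they remain layered, but their repeat is about half a nanometre tighter than in free suspension.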